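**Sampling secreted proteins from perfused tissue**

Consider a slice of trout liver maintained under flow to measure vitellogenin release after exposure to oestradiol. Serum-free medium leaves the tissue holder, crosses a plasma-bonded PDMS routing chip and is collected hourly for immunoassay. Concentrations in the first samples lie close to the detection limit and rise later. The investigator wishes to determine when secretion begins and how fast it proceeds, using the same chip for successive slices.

Protein retained by the chip makes secretion appear later and weaker than it is. Phosphorylcholine copolymers such as Lipidure-CM5206 reduce this loss, but on PDMS their success depends on the carrier solvent. Ethanol is attractive because it preserves channel dimensions, yet it can leave adsorption almost unchanged. Temporary swelling appears to be what embeds the polymer, producing a layer that tolerates ethanol cleaning and sterilisation by heat.

The polymer is therefore prepared at 0.5 wt% in ethanol and chloroform, mixed 1:9 by volume:

polymer mass = solvent mass × 0.005/0.995

Thus 14.2 g of solvent, roughly 10 mL, requires 71 mg. Under fume extraction, the detached chip is filled and emptied with glass and PTFE apparatus, since chloroform attacks acrylic and polystyrene. Exposure is kept short enough to leave a trial chip intact. The device is dried until it regains its shape and reaches constant mass, then sterilised and flushed with buffer.

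This ratio is not a proven optimum, and performance beyond albumin is uncertain. A dilute vitellogenin standard should be assayed before and after passage through the chip.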